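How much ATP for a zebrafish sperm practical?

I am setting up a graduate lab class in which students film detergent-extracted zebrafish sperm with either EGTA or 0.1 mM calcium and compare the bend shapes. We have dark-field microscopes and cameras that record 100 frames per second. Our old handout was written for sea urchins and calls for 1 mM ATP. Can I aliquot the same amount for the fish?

Start about twentyfold lower, with 50 µM ATP, and include 50 µM ADP to make beat frequencies less variable. At 1 mM, your class may have nothing to film on the calcium slides.

Extra ATP buys a faster beat at the cost of fewer moving zebrafish flagella, and calcium makes that cost much steeper. Even 150–200 µM can leave a pCa 4 sample motionless. Other species often tolerate millimolar ATP, which explains your handout.

The evidence for that threshold is narrow, so check your buffer before aliquoting:

1. Prepare eight mixtures: 50, 100, 150 and 200 µM ATP, each with either 0.1 mM EGTA or 0.1 mM CaCl₂. Keep ADP constant.
2. Add demembranated sperm that have been on ice for less than an hour.
3. Record the proportion moving and their frequency separately.
4. Give the class whichever concentration keeps the most cells beating steadily in calcium, for use on all slides.

Do not rehearse with EGTA alone, because it can work at ATP levels that fail once calcium is present.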